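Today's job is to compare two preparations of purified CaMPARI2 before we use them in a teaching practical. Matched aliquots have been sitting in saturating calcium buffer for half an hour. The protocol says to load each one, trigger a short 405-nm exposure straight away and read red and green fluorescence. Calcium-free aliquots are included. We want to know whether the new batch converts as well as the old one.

Comparing raw red signals would confuse protein concentration with conversion, so I will use red/green ratios. Does the immediate exposure matter? After a brief neural burst, labeling is often best with light starting 500-750 ms after the stimulus, although reports vary and I would pilot that in animals. These aliquots have had half an hour to equilibrate with calcium, so there is no rising response to wait for. I will follow the protocol as written, give every sample the same dose and compare the batches alongside their calcium-free controls.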